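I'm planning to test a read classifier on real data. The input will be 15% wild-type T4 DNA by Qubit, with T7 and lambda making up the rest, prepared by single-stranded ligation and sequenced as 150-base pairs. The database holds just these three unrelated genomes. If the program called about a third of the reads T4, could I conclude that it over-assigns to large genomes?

Most people would suspect confusion between relatives, but your database contains none.

I'd look at your answer key, which uses a single detector for chemically unlike molecules. A detector can miss whatever departs from the form it was built for. Geneticists meet this when unexpected splicing removes a primer site and an abundant transcript seems absent.

T4's cytosines are hydroxymethylated and glucosylated, which probably hampers the dye. You would pipette extra T4, then fault the software for finding it.

The apparent under-reading is about threefold, and ligation carries this DNA through fairly well. It is displacement amplification that loses it badly. Your 15% thus becomes roughly 45/(45 + 85), or 35%, so that result wouldn't show a classifier error. Clear the stocks of RNA and free nucleotides, pool by absorbance, and score the program against directly mapped reads.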